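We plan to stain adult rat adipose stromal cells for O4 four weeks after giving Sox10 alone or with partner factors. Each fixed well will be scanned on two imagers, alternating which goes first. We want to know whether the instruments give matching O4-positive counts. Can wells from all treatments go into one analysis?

Bleaching is the obvious worry, but alternating the order balances it between instruments. The plan does resemble a more troublesome one, in which a marker borrowed from another tissue stands for cell identity. Sox10 alone induces O4 in incompletely converted stromal cells, which is why ranking cocktails requires myelin-associated glycoprotein plus morphology, after at least three to four weeks.

That error requires someone to interpret stained cells as converted cells. You are asking whether two machines count the same stained objects, and an unconverted O4-positive cell is a valid object for both.

So include every treatment, with each well supplying one pair of counts. Plot each pair's difference against its mean, and report the average bias and limits of agreement. O4 is all you need.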